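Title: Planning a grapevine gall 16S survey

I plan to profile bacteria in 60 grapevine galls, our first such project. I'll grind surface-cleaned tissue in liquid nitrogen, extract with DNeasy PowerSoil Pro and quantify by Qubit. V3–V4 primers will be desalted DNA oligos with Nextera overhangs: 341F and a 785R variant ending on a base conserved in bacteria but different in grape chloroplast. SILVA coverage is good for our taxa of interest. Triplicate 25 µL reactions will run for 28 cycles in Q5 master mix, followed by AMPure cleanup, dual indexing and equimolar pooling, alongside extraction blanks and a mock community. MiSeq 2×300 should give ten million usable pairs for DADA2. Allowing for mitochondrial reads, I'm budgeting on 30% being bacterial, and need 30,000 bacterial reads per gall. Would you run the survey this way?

The read budget sets how much host DNA this survey can tolerate. Ten million pairs across 60 galls gives roughly 165,000 each, slightly fewer after controls. At 30% bacterial, that is about 50,000 useful reads, and the target is missed below roughly 18%. The margin is reasonable, provided chloroplast exclusion works.

Grapevine tissue contains polyphenols and polysaccharides that inhibit PCR, but liquid-nitrogen grinding followed by PowerSoil Pro should handle them adequately. Paired 300-base reads leave enough overlap for V3–V4. The altered primer could lose some bacterial groups, but coverage of the relevant taxa has been checked, and mitochondrial reads are already budgeted.

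The more serious question is whether the terminal mismatch survives the reaction. Discrimination by a primer's last base relies on a polymerase such as Taq, which extends a mismatched end poorly and cannot remove it. Q5 has a proofreading exonuclease that removes precisely such bases, and ordinary desalted oligos have no protection against it. On chloroplast templates, it can trim the discriminating base and extend normally, producing copies that amplify efficiently thereafter. Results on this loss of selectivity are mixed across labs. Since plastid 16S copies can greatly outnumber bacterial copies in plant tissue, the bacterial share could fall far below the budget. As a rough illustration, 5% would leave only about 8,000 reads per gall.

The planned checks would give little warning. Blanks and a bacterial mock community contain no grape chloroplasts, Qubit measures total DNA, and host amplicons are close enough in size to pass through AMPure cleanup. The libraries could look excellent until sequenced.

The survey should go ahead with one change: order the selective reverse primer with phosphorothioate bonds at its last three or so 3′ linkages, so that Q5 cannot readily remove the discriminating base. It is very likely that the unprotected primer would lose much of its selectivity. Protection should substantially reduce that risk, although the exact bacterial fraction remains uncertain because it also depends on each gall's bacterial load.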